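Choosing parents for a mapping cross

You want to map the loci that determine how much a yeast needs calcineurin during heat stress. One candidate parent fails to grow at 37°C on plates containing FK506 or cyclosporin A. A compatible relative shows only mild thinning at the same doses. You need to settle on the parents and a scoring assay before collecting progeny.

**Likely problem:** The cross could map drug tolerance while both parents need calcineurin badly. FK506 requires FKBP12 and cyclosporin A requires cyclophilin A, yet both can achieve only partial inhibition in one parent at doses that stop the other. Anticipate a stronger phenotype when the gene is removed.

**Action:**

1. Delete the catalytic subunit twice independently in each parent. Complement at the native locus if possible.
2. Plate fivefold dilutions on vehicle, 1 µg/mL FK506, and 100 µg/mL cyclosporin A for 48 hours at 24°C and 37°C.
3. Judge dependence from mutants and parents on vehicle, accounting for growth at 24°C. An untreated mutant weaker than its treated parent suggests that drugs would misclassify progeny.
4. Shift the warm plates to 24°C for 48 hours. Regrowth distinguishes arrest from death.
5. Follow three shaken cultures per strain at each temperature for up to 96 hours. Residual growth on agar can conceal a requirement that is equally severe in both parents in liquid.

**Decision:** These discrepancies are sparsely documented, so let your own mutants decide. Map a difference confined to agar only as an agar-specific trait.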